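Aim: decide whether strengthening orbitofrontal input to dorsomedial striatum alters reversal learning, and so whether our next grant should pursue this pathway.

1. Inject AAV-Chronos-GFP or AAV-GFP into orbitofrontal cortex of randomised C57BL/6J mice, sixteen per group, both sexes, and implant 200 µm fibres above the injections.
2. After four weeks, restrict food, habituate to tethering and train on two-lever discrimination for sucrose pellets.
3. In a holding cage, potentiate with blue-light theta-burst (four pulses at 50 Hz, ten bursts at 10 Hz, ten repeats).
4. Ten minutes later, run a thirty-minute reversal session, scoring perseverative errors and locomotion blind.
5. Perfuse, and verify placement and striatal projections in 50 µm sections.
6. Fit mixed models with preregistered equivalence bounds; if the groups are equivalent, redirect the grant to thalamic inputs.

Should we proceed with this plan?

An equivalent result would redirect your grant, so it matters what else could make these groups behave alike. Blue light can warm tissue and act as a visual cue, but exposure is brief, occurs outside the task and is shared by the GFP controls. Tethering and food restriction are also matched. Chronos is fast enough to follow 50 Hz, and four weeks should give adequate expression.

The harder question is what the stimulation does to these synapses. The plan assumes potentiation, but repeated cortical firing can also recruit endocannabinoid signalling in striatum and depress transmitter release. The direction of change depends on dopamine, postsynaptic depolarisation and cell type, none of which is controlled in a holding cage. Your bursts are also separated by only about 40 milliseconds, making each train close to continuous high-frequency stimulation. The input could end up stronger, weaker or unchanged. Histology cannot distinguish these outcomes, and equivalence bounds cannot tell an irrelevant pathway from one that was never strengthened.

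Fibre position adds a separate problem. Light above the injections drives orbitofrontal cell bodies, engaging local circuits and outputs to amygdala, thalamus and elsewhere. A behavioural difference could arise through any of these, and opposing effects could cancel. Seeing labelled axons in striatum shows that the projection exists, but does not attribute the effect to it.

I would not proceed as written. I am confident that the design risks misdirecting the grant, although I cannot predict which way the synapses will change. First, move the fibres over the terminals in dorsomedial striatum, which improves specificity even though some backward spread of spikes remains possible. Second, before committing the main cohort, record light-evoked striatal synaptic responses in a few awake, similarly trained and food-restricted mice, confirming that your protocol strengthens them for the full forty minutes covering the delay and test. Only with that demonstrated would I run the behaviour and let equivalence count towards a move to thalamic inputs.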